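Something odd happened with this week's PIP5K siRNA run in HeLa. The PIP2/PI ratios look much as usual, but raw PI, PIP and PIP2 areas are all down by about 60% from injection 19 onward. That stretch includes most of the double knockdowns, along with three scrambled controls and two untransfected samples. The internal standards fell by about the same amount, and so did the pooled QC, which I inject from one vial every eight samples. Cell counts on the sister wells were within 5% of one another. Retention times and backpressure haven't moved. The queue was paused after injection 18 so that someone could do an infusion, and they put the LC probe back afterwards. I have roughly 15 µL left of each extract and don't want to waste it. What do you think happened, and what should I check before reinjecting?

Most likely the probe went back in a slightly different position and cost you sensitivity. The pooled QC dropping rules out extraction and biology, and the internal standards falling equally explains why the ratios held. Your data may well be usable as they are.

Check these in order, using standards or QC rather than your extracts:

- Compare probe depth, lateral position and electrode protrusion with the usual settings. Reseat it and, if needed, optimize while teeing standard into your normal LC flow.
- Compare the logged voltages, gases and temperatures for injections 18 and 19. The infusion user may have changed the tune file, in which case restore yours.
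- Inspect the reconnected fitting and remake it if damp, since a leak after the column may barely affect backpressure.
- Look for leftover infusion compound in a full scan, as it could suppress ionization. Flush the line and probe if it's there.

Inject QC after each change, then confirm with three injections within about 15 to 20% of the early areas. If nothing restores the signal, infuse calibrant. A low response there means it's time to clean the source inlet and check calibration.

Before reinjecting, compare the QC's standard-corrected PIP2/PI and PIP/PI before and after the pause, and do the same for your controls. If they agree within normal precision and the sample peaks remain above your quantification limit, keep the data. Look hardest at minor PIP2 species in the double knockdowns, since most of that group ran after the pause. If those checks pass, the probe is unlikely to be hiding a knockdown effect.

Otherwise, reinject the affected samples once in random order, with a few from the first 18 as a bridge. Keep the extracts tightly capped and cold meanwhile, use low-volume inserts, and test needle pickup with 15 µL of solvent first.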